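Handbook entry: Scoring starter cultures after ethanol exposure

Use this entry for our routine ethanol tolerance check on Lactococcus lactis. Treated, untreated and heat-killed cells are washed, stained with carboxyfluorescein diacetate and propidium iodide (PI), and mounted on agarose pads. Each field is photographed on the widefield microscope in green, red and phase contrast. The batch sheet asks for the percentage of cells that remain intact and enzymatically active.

1. Confirm the green dye. With SYTO 9, apparently empty cells can keep a rim that PI does not displace, so widefield green counts only cap survival. This assay has no SYTO 9. Its signal requires esterase activity and retention of the product, so ordinary counting applies.
2. Set thresholds from the untreated and heat-killed samples, because background varies between sessions.
3. Count all cells in random phase-contrast fields, so that unstained cells stay in the total.
4. Count green, PI-negative cells, inspecting the channels separately because bright green can mask red.
5. Divide that count by the total and multiply by 100. Apply no rim correction, since the dye responsible is absent.
6. Record the mean and spread across independent cultures. Plate samples if survival is also required, because enzyme activity does not prove growth.
7. Revisit this entry if you substitute SYTO 9. Evidence for its rims is mixed across labs, so you would need to check your green cells for hollow centres at higher resolution.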